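Biological equipment can look complete and still lack something it needs to work. Counting whatever looks complete then inflates the success rate.

Microbiologists meet this in genes containing a run of one repeated DNA letter. If the run's length keeps the gene readable, they score it as active. Yet a readable version that adds just one amino acid can leave an enzyme with no detectable activity, and nobody knows why.

Neurobiologists meet it in ageing mutant flies that fly poorly. A membrane stain shows nerve branches as long as ever, or longer, while the synapses along them deteriorate. In both fields, the convenient sign outlasts the thing it is supposed to vouch for.

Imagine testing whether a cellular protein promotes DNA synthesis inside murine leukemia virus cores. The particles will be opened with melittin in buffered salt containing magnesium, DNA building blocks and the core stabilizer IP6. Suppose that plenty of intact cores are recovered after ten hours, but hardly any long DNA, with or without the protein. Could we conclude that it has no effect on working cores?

The word "working" rests entirely on physical survival, which can conceal an unmet need. The intact core corresponds to the readable gene and the long nerve branch. Trusting it could mean dismissing a protein that was never fairly tested.

Here, unlike in those examples, the fault lies in the surrounding liquid. This system also needs millimolar ribonucleotides, although the reason is unknown. ATP or CTP will serve, while GTP, UTP and additional IP6 keep cores together without restoring full synthesis. Add 6.7 mM neutralized ATP, hold IP6 at 40–80 µM, verify that control reactions make long DNA, and then retest the protein.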